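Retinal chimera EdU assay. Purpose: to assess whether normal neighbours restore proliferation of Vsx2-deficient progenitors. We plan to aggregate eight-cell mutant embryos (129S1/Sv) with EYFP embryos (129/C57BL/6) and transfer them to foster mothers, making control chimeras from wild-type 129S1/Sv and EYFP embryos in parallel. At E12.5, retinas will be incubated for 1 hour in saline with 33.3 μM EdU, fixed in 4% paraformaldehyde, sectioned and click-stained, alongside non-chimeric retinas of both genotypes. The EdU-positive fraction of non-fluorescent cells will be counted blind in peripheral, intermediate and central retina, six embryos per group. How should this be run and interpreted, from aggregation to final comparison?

Aggregation intermingles the two cell populations, and EdU marks those in S phase. Culture aggregates overnight to blastocysts, transfer, and time E12.5 from the foster mother. Process all groups together, detecting EYFP with anti-GFP if click chemistry quenches it. Count EdU-positive nuclei among EYFP-negative progenitors in each region, treating each embryo as one replicate.

Could the EYFP partners themselves depress proliferation? Both chimera groups share them, and comparing wild-type cells in chimeric and non-chimeric retinas would reveal any such effect.

Compare genotypes region by region. Mutant labelling that rises from the non-chimeric mutant level to the control chimera level indicates full rescue, an intermediate value indicates partial rescue, and no rise indicates a cell-autonomous defect.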